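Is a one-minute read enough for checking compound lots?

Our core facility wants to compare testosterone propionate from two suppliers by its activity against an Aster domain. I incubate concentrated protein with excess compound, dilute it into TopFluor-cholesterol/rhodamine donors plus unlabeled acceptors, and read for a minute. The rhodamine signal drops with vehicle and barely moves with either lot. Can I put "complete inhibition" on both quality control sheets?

Not from that read. Aster premixed with excess steroid typically gives a flat stretch that lengthens with dose, followed by a steep fall. You have probably stopped inside the flat stretch. Run these side by side at several doses, matching final protein, lipid, compound and solvent.

For the lot comparison, leave compound with the liposomes for two minutes and add protein last, to about 125 nM. Transfer should start almost at once. If it still hesitates, extend that incubation until the curves stop changing.

For the check, preincubate protein and compound at 20× for 2–15 minutes, then add 5 µL to 95 µL of liposomes.

Read every ten seconds for at least ten minutes, and longer if anything remains flat or accelerating. For prompt traces, record 1 − v(lot)/v(vehicle), where v is the initial slope minus the protein-free slope. For delayed ones, record the steepest slope and when its tangent crosses the baseline.

Expect incomplete inhibition both ways. Losing the delay suggests that steroid moves into the membranes, though this is indirect evidence.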